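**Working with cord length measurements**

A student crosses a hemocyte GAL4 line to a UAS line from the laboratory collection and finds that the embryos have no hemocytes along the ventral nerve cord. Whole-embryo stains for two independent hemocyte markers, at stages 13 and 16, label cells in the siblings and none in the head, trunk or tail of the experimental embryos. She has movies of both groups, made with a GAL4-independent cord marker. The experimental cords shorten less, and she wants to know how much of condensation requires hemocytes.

A bare cord can mislead when the missing cells are alive elsewhere. If migration is blocked, as with dominant-negative Rac, hemocytes stay in the head and continue to secrete collagen IV. Such embryos develop herniated guts and distorted cords, and they condense less than embryos with no hemocytes. Comparing them with controls exaggerates the need for the cells.

Here, the stains show that the head is as empty as the trunk, both before condensation and during it. There is no stranded population to overload the head with collagen. The student can make the ordinary comparison with the movies she already has.

1. Assign each embryo to the experimental or sibling group, using the marked chromosome in the cross, and align the movies at the start of stage 15.

2. Inspect each movie for gut herniation and for a kinked or severed cord. Record how often these occur, and treat affected embryos separately, because injury also changes length.

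3. Mark the tail of the cord and measure cord length every few minutes. Cover the rapid tail-to-head phase, which lasts about three hours, and the slower symmetric phase, which lasts about nine.

4. For each embryo, calculate S = (initial length − final length)/initial length. Do so for each phase and for the whole period, always at matched ages.

5. Average S within each group and calculate 1 − S(experimental)/S(sibling). A value of zero means that shortening is unaffected, and a value of one means that all of it is lost. Give the number of embryos and the uncertainty.

She can report this value as the proportion of condensation that depends on hemocytes. It covers everything the cells do, including clearing corpses, so it should not be described as the contribution of collagen alone.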